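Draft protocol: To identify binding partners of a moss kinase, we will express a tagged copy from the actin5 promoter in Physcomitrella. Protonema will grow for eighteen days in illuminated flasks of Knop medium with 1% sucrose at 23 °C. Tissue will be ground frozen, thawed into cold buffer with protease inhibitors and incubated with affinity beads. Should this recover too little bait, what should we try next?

Comments: Breakdown during extraction is most people's first suspect, but frozen grinding and inhibitors already guard against it.

Look further upstream, where the cells spend weeks with a growth supplement they can live without. Recipes are generally judged by the tissue they give, so an ingredient that depresses one protein can stay in them unnoticed. Sucrose is that optional ingredient for photosynthesising moss. At 1% it can leave an actin5-driven product normal after a week, yet undetectable by day 18. Nobody knows why. Your kinase may behave likewise, in which case more beads or a new tag would be wasted on tissue containing almost no bait.

The next attempt should omit sugar. Glucose is no substitute, since it also cuts product without repaying you in growth. Auxin induces caulonemal filaments just as sugar does, but can raise product, so it merits its own trial.

1. Start cultures in sugar-free Knop with microelements and 1 g/L MES at pH 5.5.
2. Give three flasks 10 µM 1-naphthaleneacetic acid and leave three untreated.
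3. Blot for bait on days 7, 12 and 18.
4. Repeat the pull-down at the peak, preferring untreated tissue if it suffices, because a hormone could change the kinase's partners.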